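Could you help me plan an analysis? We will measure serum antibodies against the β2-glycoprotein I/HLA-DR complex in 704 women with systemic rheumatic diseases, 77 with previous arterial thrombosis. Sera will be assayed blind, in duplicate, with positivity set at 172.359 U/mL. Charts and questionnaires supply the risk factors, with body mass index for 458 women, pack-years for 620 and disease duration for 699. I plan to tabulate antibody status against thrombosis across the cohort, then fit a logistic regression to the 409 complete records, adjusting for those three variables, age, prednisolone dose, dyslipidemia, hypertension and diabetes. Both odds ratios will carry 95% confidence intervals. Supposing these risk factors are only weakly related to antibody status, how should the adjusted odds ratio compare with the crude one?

The two odds ratios should be similar, because factors only weakly related to antibody status can do little confounding. The adjusted one may sit slightly further from 1, as odds ratios tend to when strong predictors of the outcome are added.

What could upset the comparison is losing 295 women to incomplete records. However, being unrepresentative is not enough to distort an odds ratio. If women with thrombosis have fuller charts, for example, antibody-positive and antibody-negative cases are retained alike, and the effect cancels. Completeness would have to depend on antibody status differently in women with and without thrombosis, beyond what your covariates explain. The gaps are mostly in body mass index, recorded without knowledge of the antibody result, so such a pattern is unlikely.

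The real cost is precision. With roughly 45 events for nine predictors, the estimate will move somewhat by chance, and its interval will be roughly a third wider on the log scale. Expect an adjusted odds ratio close to the crude one, with a wider confidence interval.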